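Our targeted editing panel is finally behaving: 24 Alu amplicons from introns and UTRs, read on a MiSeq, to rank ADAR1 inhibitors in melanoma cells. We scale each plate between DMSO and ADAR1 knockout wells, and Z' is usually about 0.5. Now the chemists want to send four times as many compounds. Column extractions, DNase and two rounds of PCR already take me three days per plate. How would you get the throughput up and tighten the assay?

I'd drop the columns and shrink the panel.

1. Pick the four to six amplicons with the best Z' in your existing data and average their normalized scores. Favour abundant UTRs, but keep an intron, which responds sooner. ADAR2 can sustain intronic Alu editing and narrow your window, though not in every line, so check that your chosen intron drops sharply in the knockout wells.

2. Lyse in the plate with a DNase-containing kit such as Cells-to-CT. Include no-RT wells, because unedited genomic DNA mimics inhibition.

3. Run multiplex one-step RT-PCR with well-barcoded primers, then pool, clean and index once per plate. Aim for 2,000 reads per amplicon per well.

4. Screen at one concentration with eight wells per control and a parallel viability plate, saving dose responses and the full panel for hits.

Compare one plate both ways first. If lysates prove noisier, use magnetic bead extraction.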